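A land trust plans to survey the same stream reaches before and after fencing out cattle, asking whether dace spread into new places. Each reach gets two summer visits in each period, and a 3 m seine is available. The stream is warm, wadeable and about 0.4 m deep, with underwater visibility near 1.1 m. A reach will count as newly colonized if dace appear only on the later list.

Start with a reach that holds dace throughout. If each independent visit detects them with probability p, one period's two visits both fail with probability m = (1 − p)². With equal detection in both periods, the reach falsely appears colonized with probability m(1 − m).

For illustration, p = 0.25 gives m ≈ 0.56, so about a quarter of continuously occupied reaches look newly colonized. At p = 0.75, only about 6% do.

Now consider what sets p. Seining requires enclosing a fish, whereas snorkeling requires only recognizing it. Net evasion is an untested explanation, but snorkeling often detects open-water minnows two to three times as frequently. Reduced clarity lowers both probabilities, leaving snorkeling ahead even near 1 m. Depth up to about 0.4 m raises only snorkel detection.

It follows that the trust should snorkel in both periods. Cover 100 to 200 m per reach in good daylight, heading upstream at about 2 m per minute. Record clarity, depth, velocity and temperature as detection covariates in an occupancy model. Because evidence is limited to a few species, verify the advantage by seining some reaches after snorkeling.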